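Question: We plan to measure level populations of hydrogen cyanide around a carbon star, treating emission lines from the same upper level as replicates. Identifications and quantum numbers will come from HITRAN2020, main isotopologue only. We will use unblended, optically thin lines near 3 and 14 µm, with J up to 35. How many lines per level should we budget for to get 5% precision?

Best answer: Saturation would be most people's first concern, but your lines are optically thin. Look instead at how observations come to count as replicates: they share a catalogue tag. Replication reduces noise only when the tag really picks out one quantity. If it doesn't, further observations just refine the mean of a mixture.

Your tag is the upper state, whose J follows from the branch letter. A mislettered line reports on a neighbouring level, and can push the estimate either way. You could mistake the scatter for noise and request telescope time that cannot cure it.

That risk is real here. For reasons unknown, this release gives the wrong P/Q/R branch for about 40% of the isotopologue's fully assigned lines, while preserving their positions, intensities and lower states. Use those three to locate each line in the parent list, requiring an identical lower state, 0.005 cm⁻¹ in wavenumber and a factor of two in intensity. Decide disputed labels by comparing E″ + ν with trusted energies of the allowed upper levels, and fix branch and parity. Independent 10% errors would then call for four lines per level, counted from the repaired groups.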